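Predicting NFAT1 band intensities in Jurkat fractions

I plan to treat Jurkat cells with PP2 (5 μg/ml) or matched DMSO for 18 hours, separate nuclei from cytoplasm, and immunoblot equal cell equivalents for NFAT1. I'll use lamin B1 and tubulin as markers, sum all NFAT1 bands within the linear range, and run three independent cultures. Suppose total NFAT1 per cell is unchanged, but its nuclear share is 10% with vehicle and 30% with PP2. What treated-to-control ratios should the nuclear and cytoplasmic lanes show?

With equal cell equivalents loaded, each lane reports the amount of NFAT1 in that compartment per cell. If the unchanged total is set at 100 units, vehicle-treated cells contain 10 nuclear and 90 cytoplasmic units, while PP2-treated cells contain 30 and 70. NFAT1 changes mobility with phosphorylation, but summing all its bands within the linear range keeps a shift from being mistaken for a change in amount.

One possible distortion is cytoplasmic carryover, because the control nuclear pool is small. If 5% of the cytoplasm stayed with the nuclei, the nuclear lanes would contain 14.5 and 33.5 units, reducing their ratio to about 2.3. Contamination on that scale should be visible as tubulin in the nuclear lanes, while lamin B1 reports on nuclear recovery. With carryover nearer 1%, the ratio would still be about 2.8, so reasonably clean fractions preserve the prediction.

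Another consideration is that 5 μg/ml PP2, roughly 17 μM, can inhibit kinases outside the Src family, and 18 hours allows indirect effects. This would matter when attributing the redistribution to a particular kinase. It has no bearing on the predicted intensities, because the stated shares give the same bands whatever causes them.

The nuclear lanes should therefore show a treated-to-control ratio of 30/10, or 3.0, and the cytoplasmic lanes a ratio of 70/90, or about 0.78. The threefold nuclear rise and the modest 22% cytoplasmic fall represent the same 20 units of NFAT1 moving between pools of different sizes.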